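Under the microscope, drug-treated Leishmania parasites may still fluoresce and shut out a dye that marks dead cells. After some treatments, most such cultures nevertheless fail to regrow. Keeping a membrane and some protein is less demanding than dividing.

Mosquito dissections can be just as flattering. Malaria cysts in the gut suggest a future infectious insect, but at high temperatures the parasites often never arrive in the salivary glands. In each case, an encouraging sign falls short of the outcome being claimed.

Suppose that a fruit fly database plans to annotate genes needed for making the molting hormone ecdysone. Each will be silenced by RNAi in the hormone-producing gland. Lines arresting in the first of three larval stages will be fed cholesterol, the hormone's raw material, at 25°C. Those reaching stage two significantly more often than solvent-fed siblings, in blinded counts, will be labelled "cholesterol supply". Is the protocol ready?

The label rests on one step forward, and a system can take that step while remaining badly impaired. Stage two is the unstained parasite or the cyst, and completed development is the outcome left unchecked. Genes that sustain the whole synthesis pathway would be misfiled under supply.

The protocol needs changing, because cholesterol, or its product 7-dehydrocholesterol, lets most broadly impaired larvae molt once, probably by giving their remaining enzymes more material. Curators should feed successive precursors and ecdysone itself, record the furthest stage on day 5, and compare each compound with ecdysone at stage three. A sharp improvement between precursors places the last limiting step between them. A gradual one tentatively suggests weakness throughout. The supply label should be reserved for lines that go on to develop essentially normally on cholesterol.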